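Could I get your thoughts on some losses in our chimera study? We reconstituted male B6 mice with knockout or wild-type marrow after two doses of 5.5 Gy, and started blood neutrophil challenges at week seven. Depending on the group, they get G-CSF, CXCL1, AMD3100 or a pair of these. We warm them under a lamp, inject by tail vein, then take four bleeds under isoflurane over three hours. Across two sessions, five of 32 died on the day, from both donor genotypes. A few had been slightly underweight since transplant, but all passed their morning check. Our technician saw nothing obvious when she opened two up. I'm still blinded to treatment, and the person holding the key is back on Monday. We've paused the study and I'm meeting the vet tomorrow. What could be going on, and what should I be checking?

My best bet is acute drug toxicity, especially if AMD3100 and CXCL1 go in together. Doses tolerated separately can kill rapidly when combined, even in wild types. This may not hold in every lab, so check whether the dead mice got that pair. Give AMD3100 at least 20 minutes before CXCL1. I'd also switch it to subcutaneous, since the usual 5 mg/kg can kill intravenously.

Next is circulatory collapse from lamp heating, repeated isoflurane and blood loss in possibly anemic chimeras. Use controlled warming and awake 15 to 20 µl bleeds. Neither cause need show at necropsy.

Ask whether the vet can access the key independently. Bring injection and death times, weights, bleed volumes, dose calculations and reagent lots, including endotoxin specifications. Deaths within minutes of injection suggest drug or embolism, while deaths after later bleeds suggest cumulative stress. Get survivor blood counts and save tissues for histology.

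Stay paused until unblinding shows whether deaths cluster by treatment, then pilot the revised protocol, single agents first, in chimeras at 10 to 12 weeks.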